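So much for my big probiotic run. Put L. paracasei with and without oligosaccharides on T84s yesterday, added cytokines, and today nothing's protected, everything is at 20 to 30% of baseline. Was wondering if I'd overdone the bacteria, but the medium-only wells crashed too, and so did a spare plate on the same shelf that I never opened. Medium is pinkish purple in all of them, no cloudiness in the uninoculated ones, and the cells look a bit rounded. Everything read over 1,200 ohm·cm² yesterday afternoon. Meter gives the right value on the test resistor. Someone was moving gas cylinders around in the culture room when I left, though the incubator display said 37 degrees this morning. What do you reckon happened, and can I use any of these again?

The incubator almost certainly lost its CO₂, probably when the cylinders were moved. Without it, bicarbonate medium turns alkaline and purple, and a night of that will round up T84s and collapse their resistance while the temperature stays at 37. The unopened plate clears your bacteria and cytokines.

Check the cylinder pressure, valves and tubing, then measure CO₂ independently if you can, since a faulty sensor can display 5%. For a quick test, put a dish of the purple medium, loosely covered, in a working incubator. It should return to red-orange within an hour or two. Warn anyone sharing yours, and move your stock flasks now.

Write off the treated plate, as you can't separate protection from alkaline injury. It says nothing about whether the probiotic works.

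The spare plate and any untreated wells without bacteria are worth trying to rescue. Give them fresh, warm, CO₂-equilibrated medium on both sides and read TEER daily. If they return to around 1,200 ohm·cm² and hold for two days, use them for a pilot, such as checking bacterial dose, but keep them out of your final data. Discard them if they're lifting or not climbing within three days.

I'd seed replacements today from cells kept elsewhere, or thaw a vial, so you aren't waiting on the rescue.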